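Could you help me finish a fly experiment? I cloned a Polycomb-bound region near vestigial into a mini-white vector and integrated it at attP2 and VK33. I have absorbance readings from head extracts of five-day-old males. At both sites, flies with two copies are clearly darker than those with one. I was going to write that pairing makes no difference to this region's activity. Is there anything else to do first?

Hold that conclusion, because darker homozygotes can still be silenced. Depending on the site, mini-white by itself can far more than double its pigment in homozygotes, and your flies may fall well short of that.

Put the fragment-free vector into both attP2 and VK33. Assay heterozygotes and homozygotes of all four lines together, again using five-day-old males. At each site, divide your construct's heterozygote/homozygote pigment ratio by the empty vector's ratio, propagating all four errors. A result clearly above 1 indicates pairing-sensitive silencing there. Until you have those controls, report it as undetermined.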